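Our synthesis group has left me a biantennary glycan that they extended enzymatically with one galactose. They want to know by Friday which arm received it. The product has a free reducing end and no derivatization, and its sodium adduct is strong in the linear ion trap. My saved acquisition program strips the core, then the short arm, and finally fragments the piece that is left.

I should run both cleavage orders and judge each against its own reference. My saved program removes the short arm last, so galactose on the 6-arm would give losses of 60, 90 and 120 Da near 4:6:1. If I simply took the biggest peak, I would tell the chemists that their enzyme chose the 3-arm. If I compared it with the usual 1→6 pattern of 5:3.5:1, I would tell them it made a mixture.

I will therefore write a second program that starts from the intact ion, drops the short arm, and removes the core last to give the C ion. A 6-arm product should then return to about 5:3.5:1. To report the 3-arm, I need the 90 Da loss to beat each of the others at least fivefold. Anything between the route's range and that threshold suggests both isomers.

These ratios rest on little evidence, so our known standard goes through both programs first. I also cannot promise complete selectivity, since a little of the other isomer could go unnoticed.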